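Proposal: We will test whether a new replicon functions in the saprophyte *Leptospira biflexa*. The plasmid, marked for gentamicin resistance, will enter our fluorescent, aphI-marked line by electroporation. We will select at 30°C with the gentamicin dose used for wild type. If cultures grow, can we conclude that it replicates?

Review: You assume that a modified stock responds like wild type. Stocks carry unnoticed traits that get mistaken for experimental effects. Inbred flies, for instance, can hatch poorly by themselves, obscuring a mutation's harm when they are the only control. Here, resident drug tolerance could make a useless replicon look functional.

In *Borrelia burgdorferi*, PflgB-aphI can raise the inhibitory gentamicin concentration from about 20 to 80 µg/mL, by an unconfirmed mechanism. Untransformed cells grow at the customary 40, so selection needs at least 80. For *Leptospira* this is only a suspicion, and those doses may not transfer. First test twofold gentamicin dilutions on your marked line, wild type and a gentamicin-resistant control. Choose a dose that stops your line but comfortably spares the control, include no-DNA cultures, and confirm the plasmid by PCR.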